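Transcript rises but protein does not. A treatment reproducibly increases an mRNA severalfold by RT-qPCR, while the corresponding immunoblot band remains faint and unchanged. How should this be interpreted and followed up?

First make sure that the faint band really is your protein. A weak band that never changes is often nonspecific, with the real target below detection. Check the raw Cq values too, since a severalfold rise from around 33 may still be very little transcript.

These are the explanations I would consider, in order:

- The blot is not reporting the target. Run a known positive lysate beside a knockdown or knockout. If the band survives depletion, change the antibody. If it is real, load 30 to 50 µg and use a dilution series to confirm that you could see a twofold change.
- You sampled too early. Protein lags behind mRNA, especially when it is long-lived, so measure both at about 0, 4, 8, 24 and 48 hours.
- The protein is missing from your lysate. For a secreted protein, assay the medium or add brefeldin A for the last four hours. For a membrane or chromatin protein, lyse directly in SDS and sonicate. Even 4% SDS does not guarantee full recovery, and a loading control will not reveal the loss. Salt may improve solubilization, depending on the protein, so compare equal cell pellets lysed in SDS buffer with and without 300 mM NaCl. If the specific band strengthens, use that buffer throughout, including for the tests below.
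- Faster degradation offsets the extra synthesis. Try 10 µM MG132 or 100 nM bafilomycin A1 for four hours, with and without treatment. Greater accumulation in treated cells would justify a cycloheximide chase.
- The extra RNA is poorly translated. Confirm the induction with primers spanning a coding exon junction, a no-RT control and a second reference gene, since you may be measuring an unproductive isoform. If the treatment stresses cells, check eIF2α phosphorylation before investing in polysome profiling.

I would start with one time course in three biological replicates, using SDS lysis, saving the medium and including the antibody controls. Add the salt comparison at one late time point. That covers the first three possibilities together. If no antibody proves reliable, targeted mass spectrometry or an endogenous tag is the fallback.

Until then, report that the treatment increases the mRNA without a detectable change in protein under these conditions. A claim of post-transcriptional regulation needs direct evidence of altered translation or turnover.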